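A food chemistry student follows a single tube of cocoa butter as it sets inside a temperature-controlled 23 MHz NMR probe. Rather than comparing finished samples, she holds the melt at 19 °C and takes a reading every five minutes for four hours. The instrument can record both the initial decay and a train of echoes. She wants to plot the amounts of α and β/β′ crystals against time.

**1. Why shouldn't she fit each reading with one Gaussian, one damped sinc and one liquid term?**

The Gaussian, supposedly α, can collect β/β′ signal that the sinc misses. Roughly 10–30% of the signal may be labelled α after α has disappeared.

**2. What should she do instead?**

She should join 100 µs of free induction decay to CPMG echoes spanning the liquid decay, then solve for non-negative amplitudes of these fixed curves by least squares.

| Class | Function | Grid |
|---|---|---|
| α | exp[−½(t/T)²] | 11–13 µs, 20 linear |
| β/β′ | exp[−½(Bt)²]·sin(At)/(At) | 0.145–0.190 rad/µs, 40 linear |
| β/β′ | exp(−t/T) | 17–45 µs, 100 logarithmic |
| Semisolid | exp(−t/T) | 50 µs–2 ms, 100 logarithmic |
| Liquid | exp(−t/T) | 2 ms–1.2 s, 100 logarithmic |

She fixes B, about 0.060–0.067 µs⁻¹, from the best fit to tempered butter. Each fraction is its class's share of the total amplitude, with both β/β′ rows pooled.

**3. Does a final reading of 4% α prove that some survives?**

No. This fit can still assign several percent to absent α, and pure α can show substantial false β/β′. Validation is limited, so she should repeat the run and check early and late states by diffraction.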